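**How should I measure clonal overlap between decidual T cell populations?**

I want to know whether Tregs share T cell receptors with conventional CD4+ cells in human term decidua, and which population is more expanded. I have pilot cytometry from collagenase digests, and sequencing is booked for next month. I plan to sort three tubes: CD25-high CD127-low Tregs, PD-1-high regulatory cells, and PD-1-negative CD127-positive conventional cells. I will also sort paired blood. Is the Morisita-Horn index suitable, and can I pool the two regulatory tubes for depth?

**Best answer**

In decidua, some Tregs express CD127 and both lineages raise PD-1, so those markers will not divide your repertoires as you intend. Morisita-Horn is fine, but please don't pool those tubes.

PD-1-high FOXP3-negative cells resemble clonally expanded conventional effectors, with interferon-gamma and granzyme expression. Labelling them regulatory could credit large conventional clones to Tregs. Any members of those clones in your conventional tube would then appear as sharing between lineages. Meanwhile, you would be missing the CD127-positive Tregs. I would do this instead.

1. Add CD26 to the panel and display it against CD25 for live CD4+ T cells.
2. Send CD25-high CD26-low cells to the Treg tube, with no CD127 condition.
3. Skip a narrow band below them, then send the CD25-low/intermediate cells to one conventional tube. Most should be CD26-positive. Record PD-1, TIGIT and CD127 if you like, but exclude nothing with them.
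4. For blood, stay with CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells.
5. Before sequencing, put the surface panel on identically digested spare cells from several donors, then fix and stain for FOXP3 and Helios. Overlay the double-positives on CD25/CD26 and CD25/CD127 plots.
6. Set boundaries by both purity (gated double-positives / all gated cells) and recovery (gated double-positives / all CD4+ double-positives). Repeat the stain on a little of each sorted tube.
7. Calculate overlap and clonality within each donor at matched sampling depth.

Even a good sort may be only around four-fifths double-positive, so modest overlap could simply be contamination.

Don't skip the validation. Support comes from few donors, and other groups have had mixed results. The reading of PD-1-high cells rests on expression data, and suppression by the CD26-sorted cells has not been established.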